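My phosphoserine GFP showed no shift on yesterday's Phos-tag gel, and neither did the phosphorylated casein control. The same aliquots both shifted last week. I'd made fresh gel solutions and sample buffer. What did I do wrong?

My best bet is that the Phos-tag had no metal bound, either because it was left out of the gel or because EDTA got into a new solution. Both proteins losing their shift together points to the reagents, so your samples are probably fine.

- Check the resolving gel first. Typical amounts are 50 µM Phos-tag acrylamide and 100 µM MnCl2, and either is easily omitted or misdiluted. Make the manganese fresh, especially if it looks brown.
- Look for EDTA in the sample buffer, as some recipes and commercial LDS buffers contain it. Use plain Laemmli, or rescue prepared samples with MnCl2 at about 1 mM above the EDTA concentration.
- Confirm that the buffer matches the metal. Manganese uses Tris at pH 8.8 with Tris-glycine running buffer, whereas zinc needs neutral Bis-Tris with MOPS, again without EDTA.

To tell these apart, cast one gel, ticking off each ingredient, and run casein in yesterday's sample buffer and in known EDTA-free buffer, several lanes apart. Include phosphatase-treated casein as the unshifted reference, and leave out prestained ladder, which can distort neighbouring lanes.

If only yesterday's buffer fails, replace it. If both shift, yesterday's casting was at fault. If neither does, borrow working gel solutions and Phos-tag stock, and run a fresh casein aliquot too.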